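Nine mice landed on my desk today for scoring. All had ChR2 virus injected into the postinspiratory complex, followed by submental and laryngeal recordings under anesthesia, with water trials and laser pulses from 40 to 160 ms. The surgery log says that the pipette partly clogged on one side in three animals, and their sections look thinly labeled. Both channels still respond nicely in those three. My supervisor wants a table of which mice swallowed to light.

I would have guessed that poor injections would lose the submental signal, but its presence proves little. Thin, one-sided expression can activate both muscle groups out of sequence. I need to see which peak comes first, using water as my reference, and regress burst length on pulse length for each animal's response types. Submental first, outlasting short pulses, with a flat slope means swallow. Laryngeal first, confined to the light, with a rising slope goes under "atypical mixed," and I will list those mice separately. The tie to expression is still tentative, so I will ask for blind counts of both sides.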